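Can a bigger dose do less? Dilute an ethanolic plant extract into culture medium, and intestinal cells may leak at low doses but look unharmed at high ones, possibly because the damaging ingredients fall out of solution.

Or follow a soap-like compound binding to bacterial lipids by the fluorescent probe it displaces. Add more, and the signal rises, then sinks, probably because clusters capture and dim the probe. In both, concentrating a water-shy material weakens the response.

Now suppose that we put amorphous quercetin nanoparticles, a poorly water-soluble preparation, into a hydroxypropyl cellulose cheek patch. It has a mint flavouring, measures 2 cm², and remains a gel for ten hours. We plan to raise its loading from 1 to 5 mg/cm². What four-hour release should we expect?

Again we're crowding something that water holds badly, so it may become less accessible. Loading is our dose, and release is our response. Quercetin might precipitate before leaving the gel, making even a forecast of unchanged mass too hopeful.

For this patch, that's only a suspicion. But curcumin nanoparticles in slowly disintegrating hydroxypropyl methylcellulose do release fewer milligrams at high loading. There, faster-disintegrating starch restores release, while a new plasticizer or a little alginate doesn't. So measure 1, 3 and 5 mg/cm² together, in enough medium to dissolve everything, and plot mass per area. If it falls, assay the spent patches and try a faster-disintegrating matrix first.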